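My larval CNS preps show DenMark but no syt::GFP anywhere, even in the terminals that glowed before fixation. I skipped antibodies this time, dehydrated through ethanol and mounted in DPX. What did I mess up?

Most likely the ethanol and DPX killed your GFP fluorescence. DenMark's mCherry can survive this better, and the live signal shows that expression was fine.

- For native fluorescence, fix in fresh, methanol-free 4% paraformaldehyde for about 20 minutes, wash in PBS and mount in Vectashield or buffered 80% glycerol.
- If you need DPX, first stain with chicken anti-GFP (about 1:1000, overnight at 4°C) and an Alexa Fluor 488 secondary, which tolerates dehydration.

Next time, look at one CNS in PBS just after fixation. If GFP is already gone, replace the fixative and check that its pH is near 7.4. Your current slides are still useful for DenMark, but fresh dissections are a better bet than trying to rescue the GFP.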